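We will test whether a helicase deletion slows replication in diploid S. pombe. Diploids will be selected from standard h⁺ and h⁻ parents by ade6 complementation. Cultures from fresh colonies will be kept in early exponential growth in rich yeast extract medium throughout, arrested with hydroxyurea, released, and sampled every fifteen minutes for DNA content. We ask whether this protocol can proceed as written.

Review: A bulk profile can mislead when cells vary in an unselected trait that governs their response. These strains invite that thought, since on starvation they yield cells that express one mating type or that mate, probably because mat1 switches. The former should resemble a premeiotic block and the latter raise the higher peaks, which is why meiotic comparisons use H1Δ17 parents with both mat1 alleles under antibiotic selection.

That error requires conditions that induce mating and meiosis. These cultures remain well fed and actively growing, which represses both, and mitotic replication proceeds whichever mating type a cell expresses. Variation at mat1 will thus neither hold cells at 2C nor lead them to fuse. The ade6 diploids are suitable, and the time course can proceed as written.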